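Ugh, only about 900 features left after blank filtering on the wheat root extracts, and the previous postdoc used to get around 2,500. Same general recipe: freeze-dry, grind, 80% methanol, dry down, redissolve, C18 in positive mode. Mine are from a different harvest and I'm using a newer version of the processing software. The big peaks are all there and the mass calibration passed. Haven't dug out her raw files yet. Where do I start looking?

My best bet is the processing, so dig out her raw files and run them through your current workflow. If they drop to about 900, it's the software or settings. If they stay near 2,500, it's your samples, blanks or instrument. Meanwhile, compare your counts before and after blank filtering.

1. Processing defaults may have changed. Match her noise threshold, minimum peak height, peak width, gap filling and minimum sample occurrence. Check isotope and adduct grouping too, since her 2,500 may include redundant ions.
2. The blank filter may be removing too much. If your count is healthy beforehand, match her cutoff (commonly three to five times the blank) and look for carryover. Rerun fresh blanks ahead of the samples.
3. Sensitivity may be down, which loses small peaks first and won't fail mass calibration. Compare a standard with its historical intensity, then clean the source and replace the mobile phases if it's low.
4. Your extracts may be weaker. Check tissue mass, final volume, injection volume and reconstitution solvent. Very aqueous solvent leaves less polar compounds behind, so try 50% methanol with sonication.
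5. If you grind with steel beads in plastic tubes and extract in the same tube, the scratched walls may leach contaminants that suppress weak peaks. To check, compare blanks extracted in a milled tube with blanks mock-transferred to a clean one. If the first are dirtier, weigh the dry powder into clean tubes before adding solvent, and normalize to that mass.

If those check out, extract some of her old tissue alongside yours, if any survives, to test for a harvest difference. Judge success by features with QC variation below 30%, since 900 reproducible ones can be a good dataset.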